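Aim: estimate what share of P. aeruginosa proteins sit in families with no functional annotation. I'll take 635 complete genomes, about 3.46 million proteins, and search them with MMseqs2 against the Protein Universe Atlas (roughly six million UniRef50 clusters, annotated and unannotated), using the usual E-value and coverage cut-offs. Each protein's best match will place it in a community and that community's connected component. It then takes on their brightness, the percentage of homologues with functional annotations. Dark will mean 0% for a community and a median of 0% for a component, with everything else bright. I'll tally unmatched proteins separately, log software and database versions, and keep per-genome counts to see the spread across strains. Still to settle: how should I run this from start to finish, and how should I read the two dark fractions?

Best-match mapping gives each protein the annotation status of its sequence neighbourhood. Communities approximate families, while components join related communities into broader groups. Because the Atlas includes unannotated clusters, dark proteins can find their own relatives and are not forced onto bright ones.

Fix the versions and cut-offs, tag each protein by genome, and run MMseqs2. If identical sequences are collapsed for speed, restore their counts afterwards. Keep the highest-scoring passing hit, join it to its community and component, and apply the two darkness rules. Report dark, bright and unmatched proteins as shares of all proteins at each level, both pooled and as the median and range across genomes.

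Read the community fraction as the share of proteins whose immediate family has no functional annotation, which is the headline estimate. The component fraction is the share whose wider group is mostly unannotated. It will probably be smaller, since dark communities often sit within bright components, although the median rule also allows the reverse. Proteins dark at both levels have the fewest functional clues.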